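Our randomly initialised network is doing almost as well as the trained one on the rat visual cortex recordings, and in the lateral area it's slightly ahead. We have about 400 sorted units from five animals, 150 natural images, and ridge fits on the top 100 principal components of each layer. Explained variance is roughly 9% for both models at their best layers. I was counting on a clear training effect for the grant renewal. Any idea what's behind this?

Most likely your data can't yet separate the models. With 150 images, 100 components is a lot to fit, and random filters already capture the contrast and spatial frequency that drive much of the response. Untrained networks are also competitive in mouse cortex.

Compute the split-half noise ceiling first. If it's near 10 to 15%, there's little room for a training effect. Keep reliable units, choose 10 to 40 components by nested cross-validation, and compare with a Gabor baseline. Use five or more random seeds and bootstrap over animals and images before believing the lateral advantage.

If the ceiling is much higher, suspect a mismatch with rat vision. Blur inputs to about one cycle per degree and try a shallow, self-supervised network trained at low resolution.

Should the tie survive, build the renewal around testing it with 1,000 or so images, including some on which the models disagree.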